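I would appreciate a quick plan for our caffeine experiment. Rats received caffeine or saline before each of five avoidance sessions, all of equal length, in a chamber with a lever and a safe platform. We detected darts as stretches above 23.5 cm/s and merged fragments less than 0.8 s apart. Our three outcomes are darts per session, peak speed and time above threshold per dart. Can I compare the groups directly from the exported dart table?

Yes, use the table as it stands. Threshold-defined darts cause trouble when their zones are used to infer where an animal traveled, because the slower beginning and end of the trip are missing. That question calls for about a second of extra track on either side. Your outcomes concern only the number of darts and the fast portion itself, which the table fully captures.

Analyze darts per session with a mixed count model, and peak speed and duration with suitable continuous mixed models. Include treatment, session and their interaction, with a random effect for rat.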